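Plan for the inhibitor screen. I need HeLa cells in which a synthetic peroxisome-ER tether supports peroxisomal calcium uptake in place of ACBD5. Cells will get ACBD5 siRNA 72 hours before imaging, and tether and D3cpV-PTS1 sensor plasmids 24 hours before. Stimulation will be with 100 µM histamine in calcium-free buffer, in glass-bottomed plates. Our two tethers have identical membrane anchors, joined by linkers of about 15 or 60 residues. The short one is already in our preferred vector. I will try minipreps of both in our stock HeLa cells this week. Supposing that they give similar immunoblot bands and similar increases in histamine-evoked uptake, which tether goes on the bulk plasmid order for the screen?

Comparing expression and function in a quick transfection is a sound way to choose a construct when the test cells ask it to do the same job as the final cells. Mine share the cell line, anchors and stimulus. But stock HeLa cells still have ACBD5, so this week I am asking each tether to add to existing contacts, whereas the screen asks it to replace them. Could linker length matter only in the second case?

In calcium-free buffer, histamine releases ER calcium through IP3 receptors, whose cytosolic domains stand roughly 10 nm or more above the membrane. Fifteen residues span about 5 nm even fully stretched, so unless the anchors add considerable height, that contact could exclude the receptor. Sixty residues can reach about 20 nm. The linker will usually be more compact, but it at least has the reach to accommodate the channel.

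Why, then, might the short tether work equally well in stock cells? It could pull more ER against each peroxisome, letting ACBD5 and VAP form wider, receptor-containing contacts alongside. After knockdown, that help would largely disappear. Receptors at the rim of a tight contact might still suffice for such a small organelle, but equal uptake with ACBD5 present cannot tell me that. Matching bands only show similar abundance.

Does the long tether carry a comparable risk? Cleavage or excessive slack would be my worries, and an intact band with increased uptake would argue against both. Sensor saturation could hide a difference, but would favour neither construct. That leaves the preferred vector as the short tether's only advantage, and one subcloning costs little beside a screen.

I will order the 60-residue tether, moved into our preferred vector. Failure of the short one without ACBD5 is an unproven risk, but I am moderately confident the long one is the safer replacement. I will include knockdown wells without tether on the screening plates, to show how much uptake depends on the rescue.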